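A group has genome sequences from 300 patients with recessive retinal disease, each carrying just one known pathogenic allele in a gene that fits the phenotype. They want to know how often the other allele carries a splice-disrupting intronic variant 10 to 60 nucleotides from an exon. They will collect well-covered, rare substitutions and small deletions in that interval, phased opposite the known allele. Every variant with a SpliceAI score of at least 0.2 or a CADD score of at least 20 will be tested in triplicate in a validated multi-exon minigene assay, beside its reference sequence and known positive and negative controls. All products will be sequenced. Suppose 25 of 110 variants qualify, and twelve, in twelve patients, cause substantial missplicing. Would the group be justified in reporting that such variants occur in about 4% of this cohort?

The twelve positives look secure. Phasing places each variant on the relevant allele, the paired reference constructs control for missplicing caused by the minigene itself, and triplicates with sequenced products leave little room for a misread band. Splicing in the retina can differ from splicing in cultured cells, but a validated multi-exon assay is reasonable evidence of disruption. Twelve of 300 is indeed 4%.

That fraction estimates how often such variants occur only if the 85 untested variants contain almost none. How safe is that assumption? SpliceAI is most dependable close to the splice junctions. The interval from 10 to 60 nucleotides includes branchpoints, part of the polypyrimidine tract and regulatory elements, where effects are harder to predict. CADD offers an incomplete safety net, because intronic changes seldom reach 20 and its score draws partly on conservation and related splicing predictions. A damaging variant can readily fall below both thresholds.

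The rejected group is also more than three times the size of the tested one, so a modest miss rate matters. If only 5% of those variants disrupted splicing, there would be about four more. At 15%, there would be about thirteen, and if they were in different patients the frequency would double to roughly 8%. Both possibilities are compatible with scores that enrich well, given the 48% yield among qualifying variants. That yield shows how often a high score is right, but leaves unknown how many true variants score low. The assay controls cannot help, since the loss occurs before anything reaches the assay.

Testing a small sample of the rejects would settle little. Finding no positives among twenty would still be compatible with a rate above 10%.

The group would therefore not be justified in reporting about 4%. An undercount is likely, although its size is uncertain, and the present data support only a minimum of 4%. Because frequency is the question they set out to answer, they should assay the remaining 85 variants before giving an estimate.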